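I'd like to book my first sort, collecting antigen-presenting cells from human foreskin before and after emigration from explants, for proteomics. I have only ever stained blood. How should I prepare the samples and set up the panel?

I'd do one practice run on an analyser, then book two sorts per donor: freshly digested tissue on day zero and emigrants at about 48 hours. Talk first to the sorting facility about unfixed human tissue, and to the proteomics facility about input. Expect thousands to tens of thousands of cells per subset, so you'll need a low-input workflow.

- Trim the fat, note whether you have inner or outer foreskin, and divide comparable pieces between conditions. For separate layers, incubate thin strips in dispase, around 1 to 2 U/ml overnight at 4°C, and peel. This moves both sorts back a day.
- For fresh cells, mince and digest in collagenase IV, starting around 200 U/ml with 50 µg/ml DNase for two hours at 37°C with rotation. Avoid trypsin, which strips markers.
- For emigrants, float pieces on RPMI with 10% serum and antibiotics. Give the collected cells the same collagenase treatment to reduce processing differences.
- Block Fc receptors and stain for viability, CD45, HLA-DR, CD3/CD19/CD56 as a dump, CD14, CD1c, CD11c, CD1a and langerin. Test the antibodies on blood cells with and without your enzymes to spot lost epitopes.
- Gate live, single, CD45+, dump-negative, HLA-DR+ cells. Separate CD1a-high, langerin-high Langerhans cells, CD14-negative CD1c+ dendritic cells and CD14+ cells, splitting off autofluorescent macrophages.
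- Divide the remaining CD14+ cells by CD1c and compare CD14+CD1c+ cells from both conditions, including dim positives. In healthy dermis, the CD1c-negative cells are macrophage-like and tend to stay behind, so pooling them makes subset differences look like changes with emigration. This may not hold everywhere, so use your practice run to check that they are scarce among emigrants and remain in the leftover tissue. Check double-positive yields too, as they can be low.

Compared with blood, you'll see far more debris and autofluorescence. Leave FITC empty to detect the latter, keep scatter gates generous, and bring unstained tissue cells and fluorescence-minus-one controls for both conditions, because markers shift during emigration.

Filter just before sorting and use a 100 µm nozzle in purity mode. Wash out serum and BSA beforehand, since they swamp small proteomes, and collect equal cell numbers into low-bind tubes with the facility's preferred buffer. Freeze promptly, including a sheath-only blank.

If yields are poor, sort fewer subsets. If they are good, also digest the cultured explants, which helps separate emigration from the effects of culture.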